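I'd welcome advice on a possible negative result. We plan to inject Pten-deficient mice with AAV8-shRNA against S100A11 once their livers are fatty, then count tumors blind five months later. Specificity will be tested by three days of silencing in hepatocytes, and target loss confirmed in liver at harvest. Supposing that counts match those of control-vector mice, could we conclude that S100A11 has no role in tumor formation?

Your specificity test lasts days in a dish, while your experiment lasts months in an animal. Secondary changes that need time or intact tissue escape such a test, and if one opposes the intended effect, the two can look like no effect at all.

In fatty liver, losing the related protein S100A10 increases tumor numbers. If it fell in your mice, it could cancel protection from S100A11 loss, and you would dismiss a useful target.

Prolonged S100A11 knockdown can indeed lower liver S100A10 protein, even when its mRNA and short cultures look normal. Masking remains a hypothesis, and findings vary between labs, so check your own livers. Run paralog-specific blots and RT-qPCR for both genes at one month, with seven or eight mice per group, and at harvest. Score tumor volume separately, since it can halve without a change in number. If S100A10 drops, add an S100A10-only knockdown and a group with S100A10 restored during S100A11 knockdown. Meanwhile, report only that the treatment did not detectably change tumor number.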